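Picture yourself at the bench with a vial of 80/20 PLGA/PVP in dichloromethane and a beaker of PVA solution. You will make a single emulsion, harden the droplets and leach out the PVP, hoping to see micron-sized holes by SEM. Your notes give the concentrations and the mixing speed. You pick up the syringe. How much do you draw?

Draw one fiftieth of the bath volume. Pores reach micron scale only in a narrow band, around 2–2.5% oil to water by volume. That is somewhat more dichloromethane than the bath can dissolve, so cautiously staying under saturation, roughly 1–1.5%, falls short. At 1% you get submicron pores. Being generous fails too, since from 3% they are small or missing. The evidence for these boundaries is thin, and your conditions may shift them. Make batches at 1.5, 2, 2.5 and 3%, and image them before adjusting anything else.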